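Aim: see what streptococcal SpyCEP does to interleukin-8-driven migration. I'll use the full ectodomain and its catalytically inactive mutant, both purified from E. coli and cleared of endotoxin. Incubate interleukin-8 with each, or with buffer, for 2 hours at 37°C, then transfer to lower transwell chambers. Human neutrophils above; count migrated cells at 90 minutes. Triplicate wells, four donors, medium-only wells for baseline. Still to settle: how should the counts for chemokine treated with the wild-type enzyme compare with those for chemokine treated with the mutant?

SpyCEP matures by cutting itself into two fragments that stay together as the active protease, so it is fair to ask whether protein made in E. coli will behave like the native enzyme. That processing needs no streptococcal partner, and the full ectodomain contains both fragments. Losing the wall anchor or having some inactive protein in the preparation could alter the rate, but should not change the bond cut in interleukin-8. With two hours of digestion and a question about direction, this does not alter the prediction.

Wild-type-treated chemokine should attract clearly fewer neutrophils than mutant-treated chemokine. SpyCEP removes the C-terminal 13 residues, leaving a much weaker chemoattractant. Counts should fall towards the medium-only baseline, with the extent depending on how complete the cleavage is, while the mutant should give counts close to the buffer control.

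I'll average the triplicates, subtract each donor's baseline and compare conditions within donors, with n = 4. Reduced migration with wild type alone will mean that SpyCEP's proteolytic activity impairs interleukin-8-driven migration.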